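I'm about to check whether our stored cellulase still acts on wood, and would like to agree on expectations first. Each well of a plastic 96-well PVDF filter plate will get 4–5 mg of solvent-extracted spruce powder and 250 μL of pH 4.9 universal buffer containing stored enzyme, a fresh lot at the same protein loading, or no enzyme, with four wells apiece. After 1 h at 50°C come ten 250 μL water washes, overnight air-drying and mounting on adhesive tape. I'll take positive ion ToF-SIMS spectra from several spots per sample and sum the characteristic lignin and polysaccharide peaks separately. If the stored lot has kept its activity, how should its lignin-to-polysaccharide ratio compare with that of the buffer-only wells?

Active cellulase should remove accessible cellulose from the particle surfaces, and the washes will carry off the released sugars, leaving lignin more exposed. Untreated spruce resists bulk digestion, but ToF-SIMS samples only the outer nanometre or two, so a little hydrolysis can register within an hour.

The enzyme also sticks to wood, particularly lignin, and water will not remove all of it, whether it is active or not. Protein gives aromatic fragments at m/z 77, 91 and 107 that can be counted as lignin, and it overlaps some small polysaccharide fragments. Even partial coverage could shift broad peak sums, so this deserves attention. It is manageable by excluding shared peaks, relying on guaiacyl ions at 137 and 151 and sugar ions at 127 and 145, and monitoring protein at 30, 70 and 120.

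The plate or tape could contribute silicone or phthalate. To change the answer, these would have to obscure the wood or deposit differently between treatments. A short aqueous incubation should extract little, and all wells share the same materials, so that is unlikely. A glance at 73, 147 and 149 will reveal trouble, with 147 best omitted from the lignin sum. Buffer salts could also alter ion yields, but they are matched across wells, and ten washes should remove most of them along with soluble enzyme stabilisers.

If the stored lot has kept its activity, expect a higher lignin-to-polysaccharide ratio than in the buffer-only wells, close to that of the fresh lot. Use the peaks least affected by protein, and consider adding heat-inactivated enzyme wells to show how much shift adsorption alone produces. Matching the fresh lot would show that it still acts on wood, although it would not prove equal specific activity, since the accessible surface cellulose may be depleted by both.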